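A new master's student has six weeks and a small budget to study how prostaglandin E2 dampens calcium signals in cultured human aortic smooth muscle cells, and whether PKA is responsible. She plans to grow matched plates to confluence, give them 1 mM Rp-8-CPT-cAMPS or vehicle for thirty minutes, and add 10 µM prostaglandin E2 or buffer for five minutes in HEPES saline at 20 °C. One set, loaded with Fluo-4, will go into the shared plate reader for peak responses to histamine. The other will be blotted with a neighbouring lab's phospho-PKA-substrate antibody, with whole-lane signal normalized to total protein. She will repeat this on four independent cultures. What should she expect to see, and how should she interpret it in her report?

Prostaglandin E2 will probably lower the histamine-evoked calcium peak and increase PKA-substrate phosphorylation. The inhibitor should reduce that phosphorylation, yet may restore little of the calcium response. The tempting conclusion would be that PKA was blocked and is therefore not responsible.

That conclusion is risky because the blot is an imperfect stand-in for the calcium assay. Whole-lane signal averages abundant substrates across the cell, whereas calcium suppression may need only a small pool of PKA close to where cAMP is made. Rp-8-CPT-cAMPS competes with cAMP, and 10 µM prostaglandin E2 is probably far above the concentration needed for full suppression. Bulk phosphorylation could thus fall substantially while enough local activity survives to do the job. The size of this reserve is uncertain, and a single saturating dose cannot reveal it.

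Other mismatches matter less. Only the calcium plates receive Fluo-4, but dye buffering is shared by all their treatment groups and is unlikely to alter inhibitor action much. Slow inhibitor entry at 20 °C affects both sets. A millimolar analogue could itself change the histamine response, but the inhibitor-plus-buffer wells already expose this and provide the proper denominator for the inhibitor-treated cells.

She should keep the design and add a prostaglandin E2 dilution series, from about 0.1 nM to 10 µM, to the calcium plates with and without inhibitor, using small volumes to contain the cost. With each culture treated as one replicate, a consistent rightward shift or rescue at submaximal doses would support a PKA contribution, even with no rescue at 10 µM. If the curve stays put while phosphorylation falls, her report should say that suppression resisted an inhibitor that reduced bulk PKA activity, leaving both local PKA signalling and a PKA-independent route open.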